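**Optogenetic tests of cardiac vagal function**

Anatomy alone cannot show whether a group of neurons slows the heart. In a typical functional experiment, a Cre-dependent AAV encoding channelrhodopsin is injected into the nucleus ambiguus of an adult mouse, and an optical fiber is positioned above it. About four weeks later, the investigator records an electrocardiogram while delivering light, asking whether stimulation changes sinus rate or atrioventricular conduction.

The wait for expression spans a hazardous period. Sudden toxicity has been reported two to three weeks after AAV enters the ventrolateral medulla, a region essential for respiration and circulation. Choosing the highest titer to maximize opsin levels may therefore cost the animal before any recording, however well it recovered from anesthesia.

A cautious design borrows its starting dose from AAV9-CAG reporter tracing. Stock is diluted in cold sterile PBS, commonly tenfold, to 1–2 × 10¹² vg/ml. Three sites about 300 µm apart along one nucleus each receive 50 nl, followed by a five-minute pause. Since vg = titer (vg/ml) × volume (nl) × 10⁻⁶, the total is 1.5–3 × 10⁸ vg.

The evidence is observational, and some constructs are tolerated at higher titers. Moreover, a dose that labels axons may not support light-evoked firing. Each preparation therefore needs a full-length pilot that tests both tolerance and responses to light. Weight, breathing and activity are assessed daily under preset humane endpoints, and delayed illness is a reason to reduce the dose.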